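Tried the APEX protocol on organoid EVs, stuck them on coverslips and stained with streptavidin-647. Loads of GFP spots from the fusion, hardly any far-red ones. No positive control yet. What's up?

My best bet is that streptavidin can't reach the biotin. If APEX faces the lumen, the label is inside too. Fix, permeabilise with 0.1% saponin, keep it in during staining, and compare with an unpermeabilised coverslip.

Otherwise, the labelling probably failed, since GFP doesn't prove APEX is active. Did you add the reagents to the culture? That can label cells but leave EVs blank, possibly because they're so dilute. Concentrate and pellet the EVs first, then label the intact pellet in PBS with 500 µM biotin-phenol for 30 minutes, then fresh 1 mM peroxide for one minute. Quench and wash well, as leftover biotin-phenol blocks streptavidin.

For a positive control, label the expressing organoids, freed from matrix, and run a streptavidin blot beside EVs with and without peroxide. A peroxide-dependent EV smear means the problem is staining or imaging. If only organoids label even after pelleting the EVs first, try fresh EVs from hemin-supplemented cultures. If neither does, replace the reagents and check the construct.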